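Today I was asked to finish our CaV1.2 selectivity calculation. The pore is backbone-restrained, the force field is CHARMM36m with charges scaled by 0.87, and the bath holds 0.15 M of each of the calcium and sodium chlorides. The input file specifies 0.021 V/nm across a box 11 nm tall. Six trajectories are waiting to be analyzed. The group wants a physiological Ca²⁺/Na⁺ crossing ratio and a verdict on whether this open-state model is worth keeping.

Each calcium event in these trajectories normally comes from a third ion displacing one of two already in the filter. A sodium event requires getting around those residents, over a much higher barrier. The ratio therefore reflects how well that obstruction survives the driving force.

What is the driving force? V = fELz gives 0.87 × 0.021 × 11, or 0.20 V. There I should expect roughly equal counts even from a model that prefers calcium some thirtyfold at half the voltage. I could discard a good structure by trusting these files.

The essential change is a new series at 0.0104 V/nm, which gives about 100 mV. At around four calcium events per microsecond, and perhaps one sodium event in ten microseconds, I should request about 40 µs across replicates. The existing six stay separate, and any comparison with another model must use the same effective voltage.

First I will confirm that scaling covers charged side chains as well as ions, that overlapping NBFIX corrections are gone, and that the calcium radius yields a Ca–water oxygen distance of 0.242 nm. I will check 0.87 against experimental conductance near 100 mV, calculating Nq/(tV) from count, full ionic charge, time and voltage. Other cations and mutants provide independent validation.

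At both voltages I also need sodium-only runs. If adding calcium fills the filter and nearly abolishes sodium conductance, the block is working.

For uncertainty, I will take an exact binomial interval on the calcium fraction p and convert its limits using p/(1 − p). Then I will compute free-energy barriers, keeping the third ion, whose absence can double calcium's barrier. I won't expect field-free exp(ΔΔG‡/RT) to equal the counted ratio.

Why the collapse happens remains unproven, and greater selectivity below 100 mV is an extrapolation I would have to test. My verdict waits for the new series.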